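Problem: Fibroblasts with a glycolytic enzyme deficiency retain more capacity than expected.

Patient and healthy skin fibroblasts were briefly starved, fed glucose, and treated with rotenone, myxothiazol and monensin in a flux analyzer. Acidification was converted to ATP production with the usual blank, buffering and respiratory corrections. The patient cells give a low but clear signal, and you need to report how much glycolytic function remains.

Possible cause: Some of that acid may not be glycolytic. This treatment can leave an unexplained signal without any sugar, perhaps 15–20% of a normal glucose reading, although that estimate may not transfer between cell types. The respiratory correction is already zero and cannot remove it.

Action: Give both cultures extra wells containing glutamine alone or pyruvate alone, matching starvation, injections and timing. Express their apparent capacities as fractions of the corresponding glucose result. Within each experiment, calculate residual function with and without this background, and show both, since subtracting it is unvalidated. If the residual capacity disappears, check lactate release before claiming it.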